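Whatever a collection step recovers poorly will look rare afterwards.

Keeping only genome positions that were read in nearly every individual seems like sound quality control. However, variable positions fail most often, so the filter discards real variation and lowers estimates of diversity.

Similarly, spinning a small batch of cargo-loaded membrane vesicles to clean it can remove nearly all its signal, probably through vesicle loss. A functioning carrier then seems inactive. Both losses masquerade as absence.

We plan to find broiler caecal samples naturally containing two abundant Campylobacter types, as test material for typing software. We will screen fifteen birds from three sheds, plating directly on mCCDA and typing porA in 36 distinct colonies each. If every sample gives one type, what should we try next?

This screen also judges a whole by its recoverable part, which hides anything recovered badly.

| Case | Kept | Overlooked | False impression |
|---|---|---|---|
| Genomes | Complete sites | Variable sites | Low diversity |
| Vesicles | Pellet | Probably most vesicles | No activity |
| Caeca | Distinct colonies | Other growth | No mixtures |

We could reject exactly the samples we need.

Dozens of identical picks put no limit on other types, even among culturable cells. Co-dominant types often grow unpicked on the same plate, though the mechanism is unproven. Before screening more birds, re-examine these. Freeze a portion of each sample at the outset, and save a sweep of all growth after picking. Deep-sequence porA amplicons from both, remove chimeras, and choose samples whose direct reads show two abundant types.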